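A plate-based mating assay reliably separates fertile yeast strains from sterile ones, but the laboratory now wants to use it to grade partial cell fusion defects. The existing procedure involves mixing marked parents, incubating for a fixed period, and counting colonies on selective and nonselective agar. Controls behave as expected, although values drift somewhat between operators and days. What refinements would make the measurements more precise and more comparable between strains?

The biggest gain will come from a short, controlled filter mating, because long incubations let partial mutants catch up and diploids divide.

1. Grow parents to mid-log phase and count them, since optical density varies with cell size.
2. Collect 2 million test cells with 10 million tester cells on a 0.45 µm filter, and incubate on prewarmed YPD at 30 °C. Try two, three and four hours, then fix a time before wild type plateaus.
3. Resuspend in cold buffer, sonicate briefly and identically, and plate dilutions giving 100 to 300 colonies. Include each parent alone.
4. Divide diploids by colonies on medium supporting the limiting parent and diploids, since nonselective counts mostly measure the tester.
5. Normalize to wild type run that day, include a reference mutant such as fus1, and use at least three independent days. Analyze log values with day as a block, and have operators process one shared sample to locate handling differences.

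If mild mutants still resemble wild type, mate mutant with mutant or use a fus1 fus2 tester, since a normal partner masks many defects.

Colony counts also reflect signaling, nuclear fusion and outgrowth of the zygote, so confirm the ranking microscopically. Express cytoplasmic GFP in one parent and score about 200 mating pairs blind, counting those in which it has not crossed. If pairs form and fuse normally but colonies are few, suspect a loss after cell fusion, and stain the zygotes to look for unfused nuclei.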